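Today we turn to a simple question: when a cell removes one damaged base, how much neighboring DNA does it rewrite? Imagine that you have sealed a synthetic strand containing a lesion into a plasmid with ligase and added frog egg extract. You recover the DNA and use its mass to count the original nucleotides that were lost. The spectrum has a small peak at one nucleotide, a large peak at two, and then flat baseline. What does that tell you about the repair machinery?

A quick reading would assign the enzymes a two-nucleotide limit that they do not have. Ligase gave you a relaxed circle. Offer the same extract a negatively supercoiled one, and you should expect something like two patches in three to run longer. You might suppose that topoisomerases, or the incision itself, would make starting topology irrelevant. Yet it matters, perhaps because proteins assemble before the strand is cut.

So how do we measure properly? Start with several downstream sequences, because reducing GC content also lengthens patches. Place ¹³C/¹⁵N nucleotides in the damaged strand, with one substrate for each flank. This extract usually removes a little DNA on the 5′ side, so watching only the 3′ side overcounts single-nucleotide events.

Now comes the step that matters most. After ligation and exonuclease cleanup, make two tubes. One gets gyrase and ATP for about three hours at 37°C, and the other gets mock treatment. Phenol-extract and precipitate both. Check the supercoiling on an intercalator-free or chloroquine gel, since ethidium makes the two forms run much alike.

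Repair them side by side at about 150 nM plasmid and 1.5 µg/µl extract protein. Keep the lesion uncut, or you will push repair toward one nucleotide. Use a time course to show completion, which takes about an hour, and include a second extract concentration.

Then excise the labeled fragment and collect negative-ion electrospray spectra. Mass equals charge × (m/z + 1.008). Every fully labeled purine replaced costs about 15 Da, while a U-to-T replacement adds 14. Each product's share is its peak height over the summed product heights. When all the label is gone, say "at least this long."

Write topology, sequence and extract concentration beside each result. This picture rests on little evidence, and we do not know which form better mimics chromatin, so run both tubes in every new system.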